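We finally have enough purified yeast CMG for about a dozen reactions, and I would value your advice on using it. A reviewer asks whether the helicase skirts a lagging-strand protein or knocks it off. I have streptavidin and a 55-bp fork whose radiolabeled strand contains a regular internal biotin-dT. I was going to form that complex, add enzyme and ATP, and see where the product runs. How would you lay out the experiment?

Begin with a test that uses no CMG. Streptavidin can leave regular biotin-dT in a duplex unaided, although it stays on single strands, and your reviewer could read that as removal. Get traptavidin, which releases biotin about ten times more slowly. Hold the bound fork in excess free biotin for 10 minutes at 30°C and check the shift. If retention is poor, switch to a PEG4 spacer.

The crucial change is to put the helicase on first. Forming the complex beforehand could sacrifice half your unwinding, most likely by getting in the way of loading.

Combine 5 nM fork, 50 nM CMG and 0.1 mM ATPγS, and leave them for two hours at 37°C. Add enough traptavidin to saturate the DNA, followed by 2.5 mM ATP with excess biotin. Stop after 10 minutes at 30°C and run unheated samples on a native gel. Product that still carries traptavidin supports bypass.

Spend the remaining enzyme on repeats, traptavidin-first reactions and traptavidin-free reactions, because the penalty for pre-binding varies between forks.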